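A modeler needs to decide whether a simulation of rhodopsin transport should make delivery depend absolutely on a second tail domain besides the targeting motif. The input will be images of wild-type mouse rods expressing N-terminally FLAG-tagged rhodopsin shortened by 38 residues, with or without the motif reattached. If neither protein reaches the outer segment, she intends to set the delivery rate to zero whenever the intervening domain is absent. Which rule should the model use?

The rule depends on what the deletion actually changes. Write the outer segment share of tag signal as D(k, m, r), where k marks the lysine flanking the last transmembrane helix, m the motif and r the rest of the tail. Each is 1 when present and 0 when absent.

Full-length protein gives D(1, 1, 1). The planned cut removes the lysine, so the motif fusion gives D(0, 1, 0). Two variables have changed, and the drop cannot be assigned to r. Isolating r requires D(1, 1, 0).

Likewise, the planned estimate of the motif's effect is D(0, 1, 0) − D(0, 0, 0). This is near zero because, in these rods, tailless rhodopsin needs lysine and motif together. The informative difference is D(1, 1, 0) − D(1, 0, 0).

Two more constructs follow: a native lysine stub and lysine plus motif. Expect D(1, 1, 0) to be about a third, which contradicts the proposed zero.

She should fit the wild-type model to all four truncations and the full-length reference, allowing partial delivery without the intervening domain when lysine and motif are both present.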